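A cutoff designed for typical positives throws away real cases that happen to be weak, and their absence can then pass for a finding.

In brain scanning, EEG equipment can dim part of the image, probably through its cables. Software that keeps only sufficiently bright voxels discards that cortex, and activity on both sides of the brain can appear one-sided.

In drug-pocket prediction, FTMap counts clusters of simulated probes. The minimum count used for soluble proteins excludes many real receptor pockets, probably because the probes are shared among competing sites. Those pockets look unable to bind drugs.

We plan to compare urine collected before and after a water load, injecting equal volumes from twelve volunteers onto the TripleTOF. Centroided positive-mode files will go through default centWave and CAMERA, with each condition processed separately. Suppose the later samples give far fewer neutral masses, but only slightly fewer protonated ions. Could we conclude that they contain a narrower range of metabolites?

The conditions will differ in signal strength but face one absolute threshold, so the weaker will lose more real signals. Diluted urine is our darkened cortex, and adducts are our low-scoring pockets. Because CAMERA needs two related ions, a metabolite can remain detectable yet lose its mass. The conclusion would be unsafe.

On centroided TripleTOF data, centWave's default prefilter, `c(3, 100)`, can delete most adducts and fragments while most protonated ions survive. The imager can brighten the image, but here the simpler course is to remove the threshold.

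1. Reprocess both conditions with `prefilter = c(0, 0)` and `noise = 0`.
2. List companions of known metabolites from the raw spectra of both conditions.
3. Group with `groupFWHM`, lowering any `groupCorr` cutoff that separates known pairs.
4. Compare conditions only after confirming that the listed companions are retained, and keep lone ions as tentative [M+H]+ candidates.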